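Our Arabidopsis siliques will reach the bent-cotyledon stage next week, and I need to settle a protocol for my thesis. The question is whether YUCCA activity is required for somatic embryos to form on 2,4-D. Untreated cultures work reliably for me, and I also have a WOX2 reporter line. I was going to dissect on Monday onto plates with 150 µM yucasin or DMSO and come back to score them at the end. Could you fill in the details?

Dissect onto medium without yucasin on Monday, and start treatment on Tuesday. Embryos placed on it fresh from the silique can all die. You would then see no somatic embryos and might claim a complete block where living tissue would show only a reduction. Thriving DMSO plates would not reveal the mistake. Waiting a day lets the explants survive and still puts the drug in place about five days before new embryo identity is detectable.

1. On day 0, plate everything on solid B5 containing 2% sucrose and 4.5 µM 2,4-D.
2. On day 1, move the explants to that medium with 50, 100 or 150 µM yucasin. Move the controls to fresh plates too, and match DMSO at 0.1% throughout.
3. Inspect them regularly, scoring growth, bleaching and arrest independently of embryo formation.
4. On day 14, switch to half-strength MS with 1% sucrose and no 2,4-D. Count embryos seven days later, and select a dose that cuts yield without killing the explants. Treat any zero as inconclusive until survival is confirmed.
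5. Image your reporter on days 5–9. Control cotyledons should show faint signal on days 6–7 that brightens within two days. At 150 µM, expect it to appear and then fade. This supports a role in maintaining identity, though early or residual auxin synthesis could still serve initiation.
6. Confirm specificity with L-kynurenine and with IAA add-back. The amounts used for AHL15-induced embryogenesis, 20 µM inhibitor and 12–500 nM IAA, belong to a more sensitive system, so titrate afresh for yours.

The evidence for the lethality is thin: it comes from one laboratory, with no stated dose range or mechanism. To check it in your hands, put some spare embryos directly on yucasin on Monday and compare their survival with that of the Tuesday group.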